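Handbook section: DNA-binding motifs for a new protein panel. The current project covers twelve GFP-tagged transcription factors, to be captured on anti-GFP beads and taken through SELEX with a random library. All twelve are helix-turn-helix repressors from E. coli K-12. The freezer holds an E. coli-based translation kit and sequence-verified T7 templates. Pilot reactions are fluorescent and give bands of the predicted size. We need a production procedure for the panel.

Most people would reach for the E. coli kit, and here they should. Protein source is a serious concern for human C2H2 zinc-finger arrays, which often express well in bacterial systems or human cells yet yield no motif, and are best started in wheat germ extract. These repressors are bacterial proteins without such arrays, so that concern gives no reason to reclone them.

1. Express the existing templates in the kit, because this class of protein is routinely made in active form with bacterial machinery.
2. Check fluorescence and band size, so that failed reactions are caught before they use up sequencing.
3. Block the beads with BSA, capture the protein and wash, because leftover template would compete with the library.
4. Add any known corepressor to the binding buffer, since some repressors need one to grip DNA.
5. Bind, wash and amplify through each round, including a known binder and a GFP-only well to reveal handling faults and background.
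6. Accept motifs that recur in a replicate or match mapped operators, because enrichment is the evidence of specific binding.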